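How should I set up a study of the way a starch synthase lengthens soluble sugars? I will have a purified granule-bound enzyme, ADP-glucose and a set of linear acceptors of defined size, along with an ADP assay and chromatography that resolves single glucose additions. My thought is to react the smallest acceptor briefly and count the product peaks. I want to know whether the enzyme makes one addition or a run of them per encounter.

Ask that question separately for short and long chains. A synthase of this class can appear to make single additions through six glucoses, accumulate the next length, and then produce a long tail. That is reason enough to look further with yours, since a brief reaction tests only the shortest chains.

Take a starting sample, then follow your small acceptor until its products have grown beyond seven units, even if that takes a day. Set aside late samples in which chains smaller than the acceptor are gaining.

Next, measure initial rates across your acceptor set. Enter them as relative rates k in dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), which predicts each concentration c when every addition ends in release. Try different values for unmeasured lengths, and match prediction to observation by glucose incorporated.

Counting peaks cannot establish retention, because released products get extended again. That contribution disappears as conversion approaches zero. Sample an eight-unit acceptor at several low conversions, correct for starting impurities, and extrapolate the share of products with at least two additions. Take a clearly positive limit as support for processivity, and a limit near zero as distributive behavior at that length.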